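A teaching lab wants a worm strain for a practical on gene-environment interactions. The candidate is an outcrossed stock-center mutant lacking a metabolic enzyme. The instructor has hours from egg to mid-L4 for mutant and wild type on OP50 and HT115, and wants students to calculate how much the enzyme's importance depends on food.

On each food, mutant time minus wild-type time is approximately G + B, the contributions of the intended gene and the background. Subtracting between foods leaves ΔG + ΔB, so the obvious calculation cannot isolate the enzyme. ΔB can be large, since RB2355's background copper-importer mutation matters little on OP50 and greatly on HT115, without RNAi.

A comparable independent allele in a clean background estimates G alone. Therefore, choose outcrossed lines matching it on both foods. Use bleached eggs and pure HT115, because even 1% OP50 can shrink B and create false agreement.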